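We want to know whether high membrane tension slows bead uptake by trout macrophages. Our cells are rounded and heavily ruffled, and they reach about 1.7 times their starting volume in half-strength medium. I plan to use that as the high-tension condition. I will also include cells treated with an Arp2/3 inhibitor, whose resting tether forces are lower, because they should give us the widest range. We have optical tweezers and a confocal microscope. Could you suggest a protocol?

First establish whether your dilution raises tension at all. Ruffles can apparently flatten and release membrane at nearly constant tension, leaving a much larger cell with the same tether force. That picture comes from neutrophil-like cells, and not every laboratory sees the same behavior, so test it in your macrophages.

1. Compare demand with supply. The area ratio of a rounded cell is its volume ratio raised to the power 2/3, which gives about 1.42 for yours. Neutrophils can roughly double their apparent area. If your cells are similar, expect force after dilution to be about equal to force before it.

2. Make the same prediction for the inhibited cells. A low starting force does not show that spare membrane is used up, and it does not promise a larger response.

3. Pull tethers from each cell before and after dilution, and repeat with an isotonic exchange. Measure volume separately, using the substrate and time points of your uptake assay.

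4. Make a flat result informative. Choose the smallest relevant force change, perhaps 10%, and use pilot variability to plan enough pairs for the confidence interval to exclude it. Use the drop on Arp2/3 inhibition to confirm sensitivity. Smaller or short-lived rises will remain possible.

5. Obtain apparent tension from T = F²/(8π²κ), with F the tether force and κ the bending rigidity. It combines bilayer tension and attachment to the cortex.

6. If force stays level, step down through 40%, 30% and 20% medium to find where it climbs. Check dye exclusion at each step, and use the mildest condition that raises force in intact cells.

7. Now measure uptake. If it slows while force is unchanged, you have no grounds to credit tension. Curvature, cell shape and osmotic side effects are candidates, and deforming cells by confinement in normal medium will help separate them.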